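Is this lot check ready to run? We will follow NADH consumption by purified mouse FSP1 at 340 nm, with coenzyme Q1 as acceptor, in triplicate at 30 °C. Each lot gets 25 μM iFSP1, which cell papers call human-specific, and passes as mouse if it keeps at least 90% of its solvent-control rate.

Your pass mark treats insensitivity in cells as a promise about purified protein. Isolated enzymes may differ only in how much inhibitor they need, so a generous dose can hit the supposedly resistant one too. Here, that would mean failing authentic mouse lots.

With resazurin as acceptor, iFSP1 does inhibit mouse FSP1, at an IC50 of about 13 μM versus 0.33 μM for human. Both are substantially inhibited at 25–30 μM, and the useful dose is near 2 μM. The reason is unknown, and coenzyme Q1 may behave differently, so the plan needs a calibration first.

Run verified mouse and human lots through 0.01–100 μM iFSP1, if it stays dissolved, keeping NADH and coenzyme Q1 at their routine concentrations. Choose a dose near the geometric mean of the fitted IC50 values, then replace the 90% rule with non-overlapping ranges from independent runs.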